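A hurried reader, seeing a drug's effect vanish when BRAF's pairing surface is mutated, would decide that the effect needs paired kinases. But some drugs also bind that mutant less well, probably because the surface communicates with their pocket. Part of the missing response may simply be missing drug.

Now take HIV integrase. Mutate the residues that hold viral RNA, and the particles mature badly. Is RNA binding responsible? We can't tell, because those residues also hold a host protein, INI1. In both examples we've named a mutant for one of its defects, and then let the name explain everything it does.

Here is a problem for you.

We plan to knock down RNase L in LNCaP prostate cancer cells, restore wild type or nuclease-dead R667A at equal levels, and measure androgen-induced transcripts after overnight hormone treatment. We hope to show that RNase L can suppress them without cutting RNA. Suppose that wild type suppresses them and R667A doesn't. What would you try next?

Notice that we know this mutant, too, by just one of its properties. Cutting stands where pairing and RNA binding stood. What corresponds to the lost drug or host protein? Possibly a binding partner, although that hasn't been established. If we stopped now, we could abandon a correct idea, and equal bands on a blot would give no warning.

You might try blocking activation instead. Good, but the choice of residue matters in a way that our examples couldn't predict. The activator-binding double mutant K240N/K274N fails just as R667A does. Y312A, also inactive, suppresses like wild type.

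So change a single residue that touches the activator, in preference to a motif that may hold domains together. Put Y312A beside R667A, add residues 1–335, and match their expression. Test ribosomal RNA cleavage after 2-5A transfection in cells with no endogenous activity. One inactive variant that rescues argues that cutting is dispensable. And since Y312A retains a catalytic site whose weak activity you might miss, seek confirmation with the fragment in knockout cells.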